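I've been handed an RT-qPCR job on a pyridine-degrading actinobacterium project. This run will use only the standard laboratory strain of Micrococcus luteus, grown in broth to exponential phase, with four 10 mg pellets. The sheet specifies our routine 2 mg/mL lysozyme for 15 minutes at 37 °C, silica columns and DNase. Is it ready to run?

I'm applying a house concentration to a new organism. If the newcomer needs more than the recipe assumes, I'll see nothing and think it can't respond. Bacillus mutants with a substitute route for ammonium assimilation get missed that way, on agar that supplies only enough for the native route. Among actinobacteria, Rhodococcus can seem lysozyme-proof at a low dose, yet both it and Gordonia open reliably when given 40 mg/mL for an hour at 37 °C, without detergent, ahead of the column.

But that requires a target less sensitive than the recipe allows for. M. luteus is the textbook organism for assaying lysozyme, precisely because so little dissolves it. Our 2 mg/mL is ample, so I'll run the sheet as written.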